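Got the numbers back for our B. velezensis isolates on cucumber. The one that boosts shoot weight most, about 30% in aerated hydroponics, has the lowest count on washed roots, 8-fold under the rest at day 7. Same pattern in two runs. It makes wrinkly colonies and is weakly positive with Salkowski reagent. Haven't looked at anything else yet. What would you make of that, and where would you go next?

I'd keep it as your lead, since growth promotion needn't track abundance. It may act through secreted compounds, though weak Salkowski color is thin evidence for auxin. Wrinkly colonies also suggest you could be undercounting a biofilm former, whose loose outer layers can wash off.

- Check the count first. Rinse gently and photograph roots before and after. Plate the washes and nutrient solution, look for clumps in the root suspension, and compare sonicated with untreated samples. Use microscopy or qPCR to find cells left on roots. If it sheds heavily, treat its count as a minimum and compare how well your isolates spread from a colonized seedling to a sterile one.
- Compare CFU per root and per gram, since bigger roots can dilute the count.
- Test live cells against cell-free supernatant, heat-killed cells and uninoculated medium, measuring dry weight and lateral roots.

If supernatant works, measure IAA by LC-MS. If it doesn't, try a split-plate assay for volatiles such as acetoin and 2,3-butanediol.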